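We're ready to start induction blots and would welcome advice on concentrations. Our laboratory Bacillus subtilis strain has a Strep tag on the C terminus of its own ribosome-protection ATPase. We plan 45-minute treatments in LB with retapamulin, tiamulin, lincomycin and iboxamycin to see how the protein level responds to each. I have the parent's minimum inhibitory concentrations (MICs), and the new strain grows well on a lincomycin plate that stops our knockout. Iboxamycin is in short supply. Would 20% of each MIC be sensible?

An induction signal arises when a drug triggers expression while leaving enough working ribosomes to make the protein. Your tagged ATPase helps set that balance, and its protection can be normal against one drug yet roughly eightfold weaker against an analogue. Your proposed dose could therefore halt growth, whatever the lincomycin plate shows. The evidence is too limited to predict which drugs will be affected.

Begin with simultaneous twofold MIC series for parent, Strep strain and knockout on all four drugs. Conserve iboxamycin by tailoring ranges, centring the Strep series fourfold under the parent's MIC and reaching at least 32-fold under.

Calculate parent/Strep for the tag's cost and Strep/knockout for surviving protection, repeating any single-step differences. A weakened strain is still a useful reporter if it stays far above the knockout on everything. If it doesn't, change the tag.

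Next, blot and track growth across fractions of each Strep MIC, including the low single percentages. Keep this strain as the control for mutants built from it, and check parental transcripts if you need the native dose response.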